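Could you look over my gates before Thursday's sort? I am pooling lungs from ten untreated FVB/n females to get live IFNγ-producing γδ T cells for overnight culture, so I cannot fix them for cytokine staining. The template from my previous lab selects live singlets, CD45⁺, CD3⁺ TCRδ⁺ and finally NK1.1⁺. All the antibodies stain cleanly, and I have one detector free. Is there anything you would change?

Put CD27 on the free detector and let it replace your last gate. Your template suits C57BL/6J, where NK1.1 is higher on CD27⁺ IFNγ-biased cells. FVB/n shows the opposite pattern, so even clean staining would probably give you mostly CD27⁻ IL-17-biased cells, particularly the lung's abundant Vγ6⁺ subset.

On Thursday, draw the CD27 gate against a fluorescence-minus-one tube and collect every CD27⁺ γδ T cell, including those lacking NK1.1. The strain evidence is modest, so stimulate a spare portion and stain for IFNγ and IL-17A to confirm enrichment.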